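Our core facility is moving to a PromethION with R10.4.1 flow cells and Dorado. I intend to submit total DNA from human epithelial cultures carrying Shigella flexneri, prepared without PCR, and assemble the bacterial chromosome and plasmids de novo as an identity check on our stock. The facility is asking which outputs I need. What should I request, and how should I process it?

Most people would begin by discarding human alignments and assembling whatever remains. On R9.4.1 data from your kind of culture, that creates spurious plasmids out of human repeats and ties the chromosome to the largest plasmid. Restricting the remainder to reads marked by Dam, an enzyme absent from mammals, recovers the true plasmids and the chromosome, sometimes in a few pieces.

This works with Guppy, hg38 and Flye, but the gain isn't established for your newer pores and basecaller. Try it with a comparison built in.

1. Request basecalls from a 6-methyladenine model matched to R10.4.1, with modification tags included.
2. Remove host-aligned reads and save the remainder.
3. Make a second set from that remainder, containing reads methylated at one or more Dam recognition sites in their own sequence.
4. Assemble the two sets separately, using your usual quality filter and the same settings.

Look for fewer human-repeat contigs and a less complicated graph after selection, with no bacterial sequence missing. If you see that, base your identity check on the selected assembly.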